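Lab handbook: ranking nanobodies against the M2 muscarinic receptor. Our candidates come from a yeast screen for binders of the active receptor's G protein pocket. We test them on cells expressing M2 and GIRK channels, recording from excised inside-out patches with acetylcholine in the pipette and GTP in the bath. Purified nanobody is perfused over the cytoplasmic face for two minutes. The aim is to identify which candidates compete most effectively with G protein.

Rank the candidates by how strongly they reduce receptor-driven current. That rule can mislead when a stabilizer is coexpressed with a poorly trafficked receptor for hours, since extra surface delivery can apparently outweigh competition and raise output. Here, purified nanobody reaches an excised patch, which has no secretory pathway to supply more receptor. A change in current therefore reflects signaling by the receptors already present.

1. Record a stable current before adding nanobody, so each patch serves as its own reference.
2. Apply every candidate at matched concentrations, so the comparison is fair.
3. Subtract the current remaining without GTP, then calculate inhibition as 1 − (current with nanobody/current before nanobody). This removes background and differences in patch size.
4. Run an irrelevant nanobody on the same schedule and attempt washout, because rundown can resemble inhibition.
5. Check that inhibitors spare current activated directly by Gβγ, which excludes channel block.
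6. Repeat on independent patches and advance the strongest reproducible inhibitors. No search for enhancers or correction for surface delivery is needed.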